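Dear colleague,

A blood platelet spread on coated glass can lose half its pulling force and keep its shape. Mildly inhibit its motor protein, myosin, and its outline and internal fibres look much as before, probably because building them takes very little motor activity. Any test that demands so little of a process will be slow to report its decline. I thought of this when reading your plan.

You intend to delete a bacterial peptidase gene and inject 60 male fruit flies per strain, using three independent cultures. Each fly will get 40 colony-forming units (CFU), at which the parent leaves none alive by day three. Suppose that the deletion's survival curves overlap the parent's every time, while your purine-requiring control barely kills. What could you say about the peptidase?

You would be inferring full strength from an outcome that may need only part of it. Death is your version of platelet shape, and virulence is the force beneath. A somewhat impaired mutant probably still overruns the fly, so your error would be to dismiss a gene that contributes. Your control is no protection. Heavy myosin inhibition does distort platelets, yet shape still misses mild inhibition.

You could write only that no difference was detected at 40 CFU, because even so few cells can saturate this assay. Platelets call for a finer measurement, but you can keep your measurement and ease the challenge. Reduce the parent's dose in threefold steps until mortality is 90–95%, perhaps near 10 CFU. Compare strains there and threefold higher, plate the inocula to verify that they match, and follow the flies for four days. Run a log-rank test at each dose before you call the peptidase dispensable.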